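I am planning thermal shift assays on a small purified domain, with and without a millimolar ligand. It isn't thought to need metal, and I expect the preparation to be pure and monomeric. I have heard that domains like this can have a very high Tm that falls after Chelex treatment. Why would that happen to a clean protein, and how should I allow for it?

A quick melt of your stock could assign the protein stability that it owes to something bound to it. The likeliest candidate is stray metal. Histidines and carboxylates on the surface can collect ions from reagents, even in a pure, monomeric sample, and anything that binds the folded state preferentially raises Tm. Zinc is plausible because it turns up in crystals without being added, though it could be another metal. The drop alone doesn't establish this explanation, since resin might also change the buffer or the protein.

Keep untreated portions, and expose protein, buffer and ligand separately to washed, pH-equilibrated Chelex, initially at 50 mg/mL for an hour. Separate off the beads, verify pH and concentration, and melt both series in triplicate, with and without ligand.

Follow up any decrease larger than the scatter. Roughly 1 mM pH-matched EDTA should lower the untreated Tm similarly, and one equivalent of zinc should bring the treated Tm back. Failing that, look into other metals, pH and damage. When both controls behave, conclude that metal removal is well supported and work from the treated baseline.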